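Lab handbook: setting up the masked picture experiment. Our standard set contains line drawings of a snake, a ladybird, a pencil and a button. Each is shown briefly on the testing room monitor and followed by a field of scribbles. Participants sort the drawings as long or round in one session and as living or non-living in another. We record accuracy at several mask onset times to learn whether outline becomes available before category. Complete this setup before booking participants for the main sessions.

1. Begin with a present/absent task, using half blanks and onset times from chance to ceiling. Average sorting accuracy cannot tell you which drawings disappear.
2. Interleave the drawings and jitter the scribbles, so that overlap offers no dependable hint.
3. Obtain d′ = z(hit rate) − z(false-alarm rate) per participant, drawing and onset time, with shared blanks and bootstrapped intervals. Compare mid-range times, because floor and ceiling conceal differences.
4. Check whether the faintest drawings belong together. If the snake and pencil vanish most, seeing nothing signals "long" and inflates only the outline score.
5. Tune each drawing's line width or contrast and retest until detection is similar. This is the essential step, since equal physical settings can leave visibility very unequal.
6. Carry those settings into both sessions, at common onset times where neither task is at floor or ceiling, so that only the question changes.
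7. Keep a detection block and tabulate errors by drawing. This procedure has not been validated, so confirm the match in your own data.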